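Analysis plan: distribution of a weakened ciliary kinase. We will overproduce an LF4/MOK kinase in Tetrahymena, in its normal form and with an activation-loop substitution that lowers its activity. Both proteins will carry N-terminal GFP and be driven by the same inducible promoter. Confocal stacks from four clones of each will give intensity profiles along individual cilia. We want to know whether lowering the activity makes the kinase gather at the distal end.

Every planned image of the overproduced mutant depends on GFP. A weakened ciliary kinase in this organism collects at tips as a GFP fusion, yet occupies base and shaft without tip enrichment as an mCherry fusion. The active form favors the base with either. That evidence is qualitative and covers one mutant, so ours needs its own check, which neither matched tags nor four clones provide.

We will therefore also fuse both proteins to mCherry, preserving promoter, linker, fusion position and host strain, and verify that the retagged normal kinase is active. All four constructs will be imaged together at similar expression. Within each tag, we will compare mutant and normal profiles from base to tip, scoring shaft spreading and tip enrichment separately.

Enrichment under both labels will justify trafficking experiments, although overproduction could still contribute. Enrichment under only one will be reported as tag-dependent, with neither label presumed correct. We would then try staining the untagged mutant at that expression level, alongside antigen-free cells. Our conclusions will include only features shared by both fusions.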